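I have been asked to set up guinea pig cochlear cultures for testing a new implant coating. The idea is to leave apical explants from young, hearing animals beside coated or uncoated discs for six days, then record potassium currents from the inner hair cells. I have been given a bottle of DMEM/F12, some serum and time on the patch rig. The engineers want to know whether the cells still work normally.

I need to bring free calcium down to about 40 µM before culturing anything. I will start with 2.2 mM HEDTA and check the resulting level. That mimics endolymph and keeps more transducer channels open at rest, supplying the depolarisation that helps cells remain mature.

If I used the bottle as supplied, even my controls might regress. Gerbil cells can be patched for eight days or longer in ordinary medium, yet their fast BK current fades out by roughly day 5, and immature I_K1 grows to around 100 pA by day 8. I could end up blaming the coating, or passing it because both groups looked equally poor.

I will read BK current 0.7–1 ms into steps from −84 to about −25 mV and look for I_K1 by hyperpolarising from −64 mV. A normal resting potential will not settle anything.

The gerbil evidence is thin, and I cannot assume that guinea pig cells even survive this long. My first run will compare fresh tissue with uncoated-disc cultures at both calcium levels.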